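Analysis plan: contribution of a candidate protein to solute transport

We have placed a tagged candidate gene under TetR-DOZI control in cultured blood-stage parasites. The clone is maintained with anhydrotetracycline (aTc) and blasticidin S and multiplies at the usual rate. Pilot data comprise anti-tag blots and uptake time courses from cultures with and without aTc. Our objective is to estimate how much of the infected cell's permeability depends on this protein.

Both arms of a knockdown inherit any defect caused by tagging, selection or incomplete restoration of translation, and dividing one arm by the other cancels it. Good growth does not exclude such a defect. Our reference will therefore be the unmodified parent.

After about four weeks without blasticidin S, which can suppress permeability, we will measure initial uptake per cell, P, in stage-matched parent and clone, each with and without aTc.

We will first calculate B = P(clone, +aTc)/P(parent, +aTc), and then W = P(clone, −aTc)/P(clone, +aTc). Provided aTc leaves the parent unaffected, B × W estimates the fraction of normal transport remaining. All three will carry confidence intervals. An antibody against the native protein will compare abundance between lines.

The two-arm comparison will stand only if B is near one. Low B with W near one will be reported as baseline impairment with no detectable further loss, and investigated with independent clones, a tag-only control and aTc titration. Any flat result will prompt a knockout and a check of paralogue expression before we call the protein dispensable.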